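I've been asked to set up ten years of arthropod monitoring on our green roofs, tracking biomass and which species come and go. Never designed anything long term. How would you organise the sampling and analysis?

I would use fixed stations and a protocol small enough to survive staff changes. Aim for eight to ten roofs if available, each with five pitfall traps and three pan trap sets, since roofs are your replicates. Sample monthly from May to September, running pitfalls with propylene glycol for two weeks and pans for 48 hours. Shallow substrate needs short cups, and everything needs securing against wind. Traps reflect activity, so add suction samples from a fixed area if you want biomass per square metre.

Identify a few groups to species, such as spiders, beetles and bees, and the rest to order. Estimate dry mass from body lengths using published regressions, which keeps specimens intact. Archive catches in ethanol by trap and date, and record vegetation, substrate depth, weather, management and lost traps.

Analyse biomass with a mixed model, with a time trend, season, and random effects for roof and year. For arrivals and losses, use the repeat visits in occupancy models, because missed species otherwise look like turnover. With few roofs, simply compare the first and last three years. You can then split biomass change into lost, gained and persisting species. For a noise baseline free of real decline, run that partition between two equal sets of traps from the same roof and year, then compare years using those same sets. With only one sample, randomly halve its individuals instead, though this can understate noise when animals clump.

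Treat year one as a pilot and time the sorting, which is usually the biggest cost. If it is too much, cut taxonomic groups before roofs or visits.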